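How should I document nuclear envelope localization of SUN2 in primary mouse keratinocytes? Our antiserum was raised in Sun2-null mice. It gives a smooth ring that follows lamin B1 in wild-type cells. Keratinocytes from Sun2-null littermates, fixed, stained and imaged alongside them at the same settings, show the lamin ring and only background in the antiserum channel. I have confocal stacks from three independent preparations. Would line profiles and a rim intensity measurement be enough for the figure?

Yes, that is enough, and you can use the stacks you have.

A serum like this can mislead when the cells contain little target and plenty of a relative in the same place. SUN1 also occupies the nuclear envelope, and immunizing a Sun2-null mouse would not guarantee a serum that ignores it. However, your ring disappears in matched Sun2-null keratinocytes. That shows that the signal depends on SUN2 in this cell type under your staining conditions, so you need no paralog measurements or serum adsorption.

1. Choose nuclei using the lamin or DNA channel, so that SUN2 brightness does not influence selection. Exclude mitotic cells and nuclei cut by the image border.
2. Take the optical section through the middle of each nucleus and confirm that it is unsaturated. A projection would superimpose the top and bottom of the envelope on the interior.
3. Subtract background measured in a cell-free area, treating both genotypes the same way.
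4. Draw lines perpendicular to the nuclear edge and plot both channels. Their peaks should coincide within the resolution of your microscope.
5. Make a narrow ring mask from lamin B1 and an interior mask set back from it. Measure mean SUN2 intensity in each. Report rim intensity for both genotypes and the rim-to-interior ratio for wild-type cells.
6. Average within each preparation and display the three preparation means, since those are your independent replicates.
7. Show wild-type and null images with identical display ranges, and state in the legend that they were processed together.

You can then write that SUN2 localizes to the nuclear envelope in primary mouse keratinocytes. Keep the claim at that level, because ordinary confocal imaging cannot separate the inner and outer nuclear membranes.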